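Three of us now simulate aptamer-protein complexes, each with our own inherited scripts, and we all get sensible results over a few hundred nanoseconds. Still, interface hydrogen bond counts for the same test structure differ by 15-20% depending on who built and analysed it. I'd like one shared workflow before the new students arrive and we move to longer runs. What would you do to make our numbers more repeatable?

Start by running all three analysis scripts on one trajectory, since differing hydrogen bond definitions are the likeliest cause. If the counts agree, compare builds for protonation, force fields, water and ions. Then run five replicates of one build, because sampling alone could give 15-20%.

For the shared workflow, keep one build script, input set and analysis script in Git, with pinned software versions and one configuration file per system. Fix the definition explicitly, say 3.5 Å between donor and acceptor and at least 135° at the hydrogen. Count both partners as donors, list water bridges separately, and standardise the equilibration you discard.

Before choosing a shared model, compare ff19SB/OL3/OPC with ff14SB/OL3/SPC/E at your planned run length, tracking interface and aptamer tertiary contacts throughout. OPC may disrupt both over microseconds in some complexes.

Report means and standard deviations across at least three independent runs. Keep a reference trajectory with expected counts, and make reproducing them each student's first job.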